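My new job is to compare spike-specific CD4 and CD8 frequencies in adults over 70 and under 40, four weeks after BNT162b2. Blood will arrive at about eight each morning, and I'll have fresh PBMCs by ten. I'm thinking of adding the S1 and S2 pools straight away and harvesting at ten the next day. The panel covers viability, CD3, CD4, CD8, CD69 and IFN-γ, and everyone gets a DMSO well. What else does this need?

The harvest time needs changing. After a full day, most IFN-γ+ cells will be bystanders, among them MAIT, γδ T and NK cells, responding in a way that depends on the IFN-γ receptor. My CD3 gate would lose the NK cells, but the others could pad my CD4 and CD8 counts by an amount nobody has pinned down.

Can my controls rescue that? They can't. The bystanders switch on only after peptide is recognised, so the DMSO well won't show them, and CD69 lights up on activated MAIT cells as well.

At eight hours, the IFN-γ comes from conventional T cells alone. I'll put 10^6 cells in each well of a 96-well U-bottom plate, with each pool at 1 μg/ml or matched DMSO under 1% v/v. Brefeldin A (5 μg/ml) and monensin (2 μM) will go in at 14:00.

Keeping the next-day harvest would mean three more antibodies, so that I could remove TCRγδ+ and Vα7.2+ CD161-high cells ahead of the subset gates. I can stay late instead. I'll harvest at 18:00, gate CD4 and CD8 normally, and subtract each person's DMSO value.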